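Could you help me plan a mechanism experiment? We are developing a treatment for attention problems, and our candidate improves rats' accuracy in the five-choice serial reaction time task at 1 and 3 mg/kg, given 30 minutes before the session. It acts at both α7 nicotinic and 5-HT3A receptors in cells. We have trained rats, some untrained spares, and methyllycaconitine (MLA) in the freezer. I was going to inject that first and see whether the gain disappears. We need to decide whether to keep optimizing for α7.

Use a blocker that you have shown to occupy nearly all brain α7 receptors, and make NS-6740 your first candidate. It desensitizes the receptor with little channel opening, and 10 mg/kg subcutaneously should come close to saturation in mice. The same amount of MLA may reach only a sixth or so. Your candidate could overcome that with about 20% more concentration, so an unchanged score might make you abandon the right target.

1. Start in cells. Establish that NS-6740 suppresses the α7 currents your candidate evokes. Test 5-HT3A as well, because NS-6740 inhibits it at micromolar concentrations, which could blur your answer.

2. Put most of your effort into measuring occupancy. The low MLA figure rests on little evidence, the record across laboratories is mixed, and mouse doses may not transfer. Give vehicle or NS-6740 at 3 or 10 mg/kg subcutaneously to about four spare rats each, adding an MLA group if you can. Collect forebrains 40 minutes later, when the session would begin.

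3. Homogenize the tissue, add 0.5–1 nM tritiated A-585539, and filter after five minutes at 4°C. Obtain specific binding by subtracting counts from tubes containing excess MLA. Compute percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Try other incubation times too, since blocker that dissociates in the tube produces an underestimate.

4. In trained rats, inject the nearly saturating dose ten minutes ahead of your candidate. Use 1 mg/kg of the candidate if that works reliably.

5. Run the blocker alone to confirm that accuracy and general activity are unaffected. Also show that it blocks an established α7 agonist with this timing.

If the gain disappears and the controls hold, you have support for α7. If it survives verified blockade, α7 channel activation is probably unnecessary. Knockout animals would help address both other α7 signaling and the 5-HT3A overlap.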